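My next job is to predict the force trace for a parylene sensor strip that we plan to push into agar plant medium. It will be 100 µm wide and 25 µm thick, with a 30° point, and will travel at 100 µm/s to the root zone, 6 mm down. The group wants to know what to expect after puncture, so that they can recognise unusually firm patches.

It's tempting to predict from the point alone, but a long body follows it in. Resistance to penetration comes both from how the material fails at the front and from contact along the sides. A keen edge can keep the first small while the second grows with every millimetre.

My tip favours clean cutting, yet there will be 6 mm of strip for the agar to grip. If I promise a plateau, the group could read ordinary drag as firmer medium at depth.

What I know comes from polyimide. Over 1.5 mm in agarose, sharp, thin tips tend to make straight cracks at roughly steady force, while blunt or thick ones can make cones, compress the gel and give slopes tens of times larger. Yet results are mixed between labs, and force on a sharp probe can grow fivefold by 6 mm in agar. For parylene in this medium, I can only say that a climb is plausible, and that it wouldn't reveal its own cause.

I'll run full-depth pilots in uniform, root-free medium, filming with 2 mg/mL DiI in ethanol and recording withdrawal. Branched cones would implicate the tip, while a straight crack with a strong pull on exit would suggest friction or adhesion. Those traces will be the baseline for judging any patch firm.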